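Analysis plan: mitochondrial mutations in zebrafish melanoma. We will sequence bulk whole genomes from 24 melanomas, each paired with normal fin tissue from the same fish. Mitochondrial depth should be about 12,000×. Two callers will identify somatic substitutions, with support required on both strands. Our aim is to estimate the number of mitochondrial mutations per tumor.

The primary count will include mutations above 5% heteroplasmy (mutant read fraction). In human tumor genomes, calling down to 1% can admit excess T>G substitutions, possibly artifacts, despite deep coverage and filters like ours. That warrants a precaution in fish.

We will compare strand-specific spectra at 1–5% and above 5%, plotting the control region separately. If they match, we will lower the threshold and confirm key calls in an independent library. If the low calls gain T>G, lose strand bias or are too few to compare, we will keep 5% and report it with every count.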